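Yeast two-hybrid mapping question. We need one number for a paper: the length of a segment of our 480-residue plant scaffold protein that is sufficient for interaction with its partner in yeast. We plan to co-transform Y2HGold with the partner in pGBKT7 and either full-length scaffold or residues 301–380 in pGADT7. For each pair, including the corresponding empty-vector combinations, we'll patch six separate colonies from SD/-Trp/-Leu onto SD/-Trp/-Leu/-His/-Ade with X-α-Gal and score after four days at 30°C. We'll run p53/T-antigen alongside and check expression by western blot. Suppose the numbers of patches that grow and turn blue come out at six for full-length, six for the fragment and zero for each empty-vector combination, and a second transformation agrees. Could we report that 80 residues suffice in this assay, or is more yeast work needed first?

Your claim is one of sufficiency, so the question is whether anything other than an interaction with that segment could produce the pattern you describe. The first candidate is autoactivation by the partner, since it carries the DNA-binding domain. That would show up with the partner plus empty pGADT7, which gives zero. Likewise, a fragment that bound the Gal4 DNA-binding domain or the reporter promoters would score with empty pGBKT7, and that also gives zero. Those negatives are meaningful because the colonies came from SD/-Trp/-Leu and so carried both plasmids.

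Could heavy patches or leaky HIS3 expression mimic growth? You also demand adenine-independent growth and blue colour, four days is a normal scoring time, and the controls are patched the same way. A stray reporter-activating mutation could explain one colony, but hardly six separate colonies and then a second transformation. Poor expression would chiefly undermine a negative result, and your westerns address it anyway.

A yeast protein might bridge the pair, or the isolated fragment might expose a surface that is normally buried. The positive full-length result is reassuring on the latter, and neither would contradict a statement about sufficiency in yeast. They would matter if you claimed direct binding or identified this as the site used in the plant. Similarly, a shorter piece might work, or another region might also bind, but further truncations and deletions would test whether the segment is minimal or necessary, and you are claiming neither. The count is also right, since residues 301 to 380 inclusive make 80.

Given those results, with p53/T-antigen and the westerns behaving as expected, I would be confident reporting it without more yeast work. You can write that an 80-residue segment, residues 301 to 380, is sufficient for interaction with the partner in the yeast two-hybrid assay.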